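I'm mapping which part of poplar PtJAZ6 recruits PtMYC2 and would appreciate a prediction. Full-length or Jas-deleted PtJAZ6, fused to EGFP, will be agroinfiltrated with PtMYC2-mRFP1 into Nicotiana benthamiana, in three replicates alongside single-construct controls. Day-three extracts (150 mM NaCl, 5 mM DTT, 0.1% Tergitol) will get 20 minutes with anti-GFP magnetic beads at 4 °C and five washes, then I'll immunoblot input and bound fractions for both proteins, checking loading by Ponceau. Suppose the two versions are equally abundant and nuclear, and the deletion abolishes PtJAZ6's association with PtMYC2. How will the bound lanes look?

A misleading result with clean controls would most plausibly be PtMYC2 appearing in the bound fraction without binding PtJAZ6. Working backwards from that band, PtMYC2-mRFP1 expressed alone would expose sticking to the beads or recognition by the anti-GFP reagent, but it would miss binding to the EGFP tag itself. That would have to survive five washes to matter. EGFP and the coral-derived mRFP1 have no appreciable affinity for each other, and the deletion construct carries the same tag, so it effectively supplies this control.

One step earlier, an indirect bridge could form in the leaf. Jas-deleted PtJAZ6 retains its ZIM domain and could pair with a native JAZ protein that binds PtMYC2. Single-construct controls would not reveal this. However, scarce, unstable native JAZ proteins would have to link a substantial share of two overexpressed partners, and the premise is that the deletion abolishes association. At most, this route should leave a trace.

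The opposite failure would be loss of a real complex during extraction, with inputs and Ponceau staining still looking normal. Here the salt is near physiological, the detergent is mild and nonionic, and the capture is short and cold. DTT at 5 mM should not disrupt this noncovalent interaction, and any serious damage to the capture reagent would show as missing bait in the bound lanes. Nothing in these conditions makes loss of the complex likely.

The bound lanes should therefore show comparable anti-GFP bands for both PtJAZ6 versions, with the deletion running slightly faster. PtMYC2-mRFP1 should appear clearly with full-length PtJAZ6 and be absent or at background with the deletion, despite similar amounts in both inputs. The PtJAZ6-only controls should show bait alone, and the PtMYC2-only bound lane should be blank. This pattern would show that the Jas region is required to recruit PtMYC2, without establishing that it is sufficient.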